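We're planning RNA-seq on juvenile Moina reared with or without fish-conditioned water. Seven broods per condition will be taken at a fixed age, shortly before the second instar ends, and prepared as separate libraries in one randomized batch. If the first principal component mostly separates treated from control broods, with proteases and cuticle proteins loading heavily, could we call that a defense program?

**Best answer:** Most readers would suspect a batch effect, which your single randomized preparation makes unlikely. My concern is that the harvest sits on the edge of a scheduled, body-wide change. Samples slightly to either side of its onset differ in many genes at once, and a principal component picks up that coordinated difference whatever caused it.

For you that change is molting, which uses proteases and cuticle proteins. Should more treated broods be running late, your axis could be ordinary development, with premolt genes apparently turned down by fish.

So the plot alone wouldn't establish defense. In Daphnia pulex, molt sub-stages among carefully timed broods can outweigh predator cue and be lopsided between treatments. Whether cue causes a delay is unproven, and the split itself needs checking in Moina.

Label each point with its expression of the Moina versions of kkv and nvd1, which peak in premolt Daphnia. If the axis reflects phase, both should climb along it, even among controls. In that case, contrast treatments within shared sub-stages, fit a marker-based phase score, and inspect fold changes before and after adjustment. Retain the proteases and cuticle genes, and treat those that still respond as your defense candidates.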